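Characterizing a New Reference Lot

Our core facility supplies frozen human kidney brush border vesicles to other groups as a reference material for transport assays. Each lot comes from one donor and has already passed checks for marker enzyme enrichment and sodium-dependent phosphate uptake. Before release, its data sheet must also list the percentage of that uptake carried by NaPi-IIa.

Most people would reach for LC-1, the published NaPi-IIa inhibitor. It blocks all three SLC34 transporters, however, and would put the listed value roughly 20–40 percentage points too high.

1. Treat separate aliquots with vehicle, BAY-767 or LC-1, because BAY-767 singles out NaPi-IIa while LC-1 also removes NaPi-IIb/c.
2. Titrate both inhibitors, because partial block distorts the shares.
3. Subtract KCl from NaCl uptake to isolate sodium-dependent transport, giving V, S and P respectively.
4. List 100 × (V − S)/V as NaPi-IIa. Account for the rest with 100 × (S − P)/V as NaPi-IIb/c and 100 × P/V as non-SLC34.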